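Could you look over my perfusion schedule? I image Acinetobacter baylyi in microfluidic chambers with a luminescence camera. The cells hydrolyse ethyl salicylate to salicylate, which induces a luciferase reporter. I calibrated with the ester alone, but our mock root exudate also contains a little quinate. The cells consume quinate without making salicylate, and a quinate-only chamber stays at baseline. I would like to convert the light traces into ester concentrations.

Add a mixed-feed calibration first. Even a little quinate could amplify the ester response by changing uptake or metabolism, while producing no signal itself. This needs testing in your organism.

Perfuse separate chambers with plain medium, unsaturating ester (A), quinate (B), and both, repeating with independent cultures. From light per cell at matched times, compute E = (F_AB − F_B)/(F_A − F_none). Values reliably above 1 mean your curve overestimates the ester. In that case, titrate quinate downward, delete the dehydratase sending its carbon to protocatechuate, repeat the four treatments, and recalibrate.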